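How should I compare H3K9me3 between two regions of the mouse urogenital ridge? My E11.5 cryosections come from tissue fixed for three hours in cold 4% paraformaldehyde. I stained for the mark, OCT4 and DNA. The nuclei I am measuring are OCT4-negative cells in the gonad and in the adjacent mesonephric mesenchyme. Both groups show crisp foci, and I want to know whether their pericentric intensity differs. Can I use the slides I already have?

Yes, those slides suit your question. Routine fixation becomes misleading at this stage when you measure primordial germ cells. They can look nearly empty of H3K9me3 while the somatic cells around them stain normally. For that comparison, you would post-fix the sections for 30 minutes at 37 °C and confirm the result in nuclear spreads.

Both of your populations are OCT4-negative somatic cells, however, and both show the expected foci. The germ cell problem does not enter your measurement, so proceed with an ordinary intensity comparison.

Image both regions within each section using identical settings, and avoid saturating the brightest spots. Outline nuclei in the DAPI channel and exclude any that are OCT4-positive. Subtract background, then record mean H3K9me3 intensity for the whole nucleus and for above-background regions that coincide with dense DAPI staining. Average each region within each embryo and compare those paired values, since nuclei from one embryo are not independent replicates.

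Keep your conclusion to the somatic populations. Any dim germ cells in these images would need separate validation.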